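When people reproduce a dot's position on an image from memory, and each response becomes the next person's stimulus in a chain, positions drift into clusters. On simple geometric shapes, these lie toward edges and vertices and outnumber the classic prototypes, or attracting points, such as a circle's four quadrant centers. A fit with a preset number of prototypes cannot reveal more, and moving four prototypes to the corners leaves that number untested. In natural scenes, even 20 prototypes approximate the pattern poorly. The likely reason is that such fits reduce graded regions to points and overfit noisy single reproductions, whereas chains accumulate shared biases.

1. Estimate the whole density with these chains, a method called serial reproduction. It shows more detail than prototype fitting, most clearly in scenes, where it also tracks where people best detect small shifts. It locates peaks more reliably from equal data, though how widely that holds isn't established.

2. A workable design starts about 500 chains at uniformly random positions. Show the image and dot for one second, wait one second, and collect the response with the image randomly shifted on screen. Pass each response to someone new to that chain for about 20 iterations, roughly 10,000 responses per image, and confirm that the distribution has stopped changing.

3. Smooth the final positions. Gaussian kernel widths of 0.025 of image size for shapes and 0.04 for scenes work. Describe each region's position, strength and elongation. Do not substitute edge or corner detection, because clusters also form at illusory corners.

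4. Treat the result as a density, without claiming a validated number of attractors. Peak counts depend on smoothing and sample size, and some peaks may reflect pooling across people, although chains run within individuals give similar, noisier maps.

5. Report smoothing and viewing conditions with any count. Viewing for 200 to 300 milliseconds simplifies the map, and image noise or low contrast alters it, whereas doubling the delay to two seconds changes little.

This holds for groups recalling single dots on static grayscale shapes and scenes over a second or two, and it isn't established for other stimuli or longer delays. In those settings, build a prototype fit and a chain density from equal numbers of responses on one image. Compare whether fresh single-reproduction errors better follow the fit's predicted directions or the directions of rising density.

For a point summary of a simple shape, a four-prototype fit is fine, provided you say that the count was imposed. For natural scenes, or whenever the number and form of the regions matter, run chains and report the whole map.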